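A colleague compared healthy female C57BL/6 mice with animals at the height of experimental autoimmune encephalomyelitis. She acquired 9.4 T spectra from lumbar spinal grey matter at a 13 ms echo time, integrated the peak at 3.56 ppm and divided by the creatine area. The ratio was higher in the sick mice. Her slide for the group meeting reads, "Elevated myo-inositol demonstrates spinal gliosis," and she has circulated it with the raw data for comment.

The headline borrows a brain convention that suits this tissue poorly. In lumbar grey matter, most of that peak seems to be glycine, and integration cannot divide it from myo-inositol because the lines are broader than their roughly 15 Hz separation. For now, the slide should read, "Increased 3.56 ppm signal, probably glycine, with a possible myo-inositol contribution."

The essential revision is to fit the raw data with both metabolites in a basis matched to her sequence. She should discard spectra with water linewidths above about 28 Hz and extend the window to 4.2 ppm, capturing myo-inositol at 4.06 ppm. She should also check creatine against water and list, by group, how many estimates meet a 15% Cramér-Rao limit. Myo-inositol may well be the one that fails, leaving its change unknown.

Since evidence for glycine dominance is still narrow, phantoms and a few scans near 30 ms would be worthwhile. Coupling suppresses myo-inositol at that echo time, while glycine persists. Gliosis may be present, but she needs histology to claim it.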